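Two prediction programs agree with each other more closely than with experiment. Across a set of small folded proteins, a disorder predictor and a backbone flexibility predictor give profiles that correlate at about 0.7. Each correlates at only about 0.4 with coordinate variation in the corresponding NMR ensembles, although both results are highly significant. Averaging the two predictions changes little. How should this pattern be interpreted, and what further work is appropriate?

The predictors probably share information that only partly overlaps with what the ensembles report. Both tend to flag loops, termini and polar, glycine-rich stretches, and the small gain from averaging fits shared errors. Loops usually vary more than helices and strands, so recognising secondary structure could account for all their apparent skill. A correlation of 0.4 explains about 16% of the variance, and its significance is inflated if neighbouring residues were treated as independent.

Ensemble spread is also an imperfect reference, because it reflects restraint density and refinement protocol as well as motion, so about 0.7 would be excellent. I would work in this order:

- Superimpose each ensemble in sliding ten-residue windows to remove rigid-body motion, then recalculate Spearman correlations per protein with and without the termini. A large drop means that the programs mainly recognise tails. Bootstrap over proteins for confidence intervals.
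- Check that both beat a rule ranking PSIPRED predictions as coil above strand above helix, using a Wilcoxon signed-rank test on the per-protein differences in correlation. Also compare both with a baseline using only distance from the chain ends and smoothed hydrophobicity, excluding proteins related to their training sets.
- Test the predictions and the spread against heteronuclear NOEs or order parameters from the BMRB. If those are scarce, use flexibility estimated from chemical shifts, provided neither program was trained on it.

If the predictions match relaxation better than they match spread, the ensembles were limiting the comparison. If spread matches relaxation and the predictions do not, the programs are missing something, possibly tertiary packing, and adding contact information is a sensible next step.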